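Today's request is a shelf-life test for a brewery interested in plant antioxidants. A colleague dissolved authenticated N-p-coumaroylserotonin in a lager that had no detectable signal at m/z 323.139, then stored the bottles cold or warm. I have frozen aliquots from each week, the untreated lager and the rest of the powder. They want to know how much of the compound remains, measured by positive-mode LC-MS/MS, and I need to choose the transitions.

I will tune on the powder and quantify with 323.1 → 147.04, as usual. Tuning on a standard misleads when an unknown has merely been named after it. That is the risk in beer from Fusarium-infected malt, where the same precursor can give cinnamoyl at 131.05 because the extra oxygen is on the amine half. My analyte came out of an authenticated bottle and went into beer with no such signal, so its identity is known. I will calibrate in untreated lager, apply routine retention and qualifier checks, and report the fraction remaining.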